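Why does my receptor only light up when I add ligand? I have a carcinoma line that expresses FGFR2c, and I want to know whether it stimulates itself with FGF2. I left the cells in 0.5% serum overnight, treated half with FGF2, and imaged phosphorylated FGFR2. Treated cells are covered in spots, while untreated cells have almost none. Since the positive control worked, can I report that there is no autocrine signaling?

**Best answer:** Not yet. FGF2 production can depend on serum, so your overnight starvation may have removed the very ligand you were looking for. The receptor would still respond to added FGF2, giving you a false negative with a perfect positive control.

Repeat the experiment with your main wells in fresh 10% serum and a parallel set in 0.5%, both for 16 hours. In each set, finish with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or FGF2 plus infigratinib, with 5 µg/mL heparan sulfate throughout. Crucially, stain unstimulated cells for FGF2 at both serum levels.

Cellular FGF2 with high, inhibitor-sensitive basal phosphorylation suggests a loop. If both fall on starvation while added ligand still works, you probably interrupted it. Serum can supply activators too, so confirm the ligand by neutralization and its source by knockdown.

Evidence for this effect comes from one endometrial cancer line, and some FGF loops in other cells persist without serum. Check yours, and trust the starved negative only if FGF2 expression is preserved.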